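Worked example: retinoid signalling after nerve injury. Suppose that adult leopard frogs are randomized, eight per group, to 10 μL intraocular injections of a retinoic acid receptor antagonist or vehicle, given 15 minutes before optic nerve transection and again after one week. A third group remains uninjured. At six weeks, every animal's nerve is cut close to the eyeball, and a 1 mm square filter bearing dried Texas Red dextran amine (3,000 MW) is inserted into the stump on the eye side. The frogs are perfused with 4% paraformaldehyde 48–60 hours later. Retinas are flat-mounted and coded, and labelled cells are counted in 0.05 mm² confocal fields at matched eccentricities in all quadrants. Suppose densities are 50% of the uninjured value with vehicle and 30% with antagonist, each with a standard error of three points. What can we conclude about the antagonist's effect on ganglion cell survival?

Let's start with what we are counting. A cell lights up if it is alive, has an axon at the fresh cut, and carries dextran back to its body. Because we apply the tracer close to the eyeball, on the retinal side of the original injury, that axon need not have regenerated. An antagonist that merely slowed regrowth towards the brain would therefore not lower our count.

Could we still be missing living cells? We will miss some, since no backfill is perfect. But a small dextran enters freshly cut axons readily, it has only millimetres to travel, and two days is ample even in a frog. Any fraction missed equally across groups also cancels when we divide by the uninjured value. To turn 50% into 30% with no difference in survival, labelling would have to be 40% less efficient in antagonist animals than in vehicle animals with the same injury. That would take a large, lasting defect in filling, or widespread withdrawal of axons into the eye, five weeks after the last dose. Neither is likely, particularly as this dextran spreads by diffusion as well as by active transport.

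We might also wonder whether density reflects where we looked, since ganglion cells are unevenly distributed. Matching eccentricities in all quadrants deals with that, and it would take roughly a two-thirds increase in retinal area to produce this difference by spreading the cells out.

So we have a difference of 20 percentage points with a standard error of about 4.2, giving a 95% interval of roughly 11 to 29 points. We can conclude that the antagonist reduces ganglion cell survival six weeks after transection, leaving about 40% fewer survivors than vehicle. This supports a protective role for endogenous retinoic acid receptor signalling after injury, although it doesn't tell us whether that signalling acts in the ganglion cells or their neighbours.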